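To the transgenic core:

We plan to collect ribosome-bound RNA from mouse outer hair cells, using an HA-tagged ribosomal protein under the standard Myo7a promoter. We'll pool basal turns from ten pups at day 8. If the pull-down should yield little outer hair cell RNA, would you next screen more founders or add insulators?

Reply:

Both options presume that the driver can reach every cell type you want. When a tool passes over a subtype, that subtype's contribution vanishes from the result. Small tracer injections in young mouse cortex do this to the earliest-born neurons, which then get misclassified. Your pull-down would mainly sample inner hair cells, making outer cell transcripts seem scarce.

I would change the promoter now. It reproduces just the canonical isoform, strong in inner hair cells, weak in apical outer cells and essentially off in basal ones, whose MYO7A probably has another start site. Founders and insulators are unlikely to fix that. Try a CAG floxed-stop construct with a prestin Cre driver, since Atoh1-Cre would also tag inner hair cells and some supporting cells; prestin starts postnatally and may be marginal at day 8, so score HA staining by cell type and turn at that age before pooling.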